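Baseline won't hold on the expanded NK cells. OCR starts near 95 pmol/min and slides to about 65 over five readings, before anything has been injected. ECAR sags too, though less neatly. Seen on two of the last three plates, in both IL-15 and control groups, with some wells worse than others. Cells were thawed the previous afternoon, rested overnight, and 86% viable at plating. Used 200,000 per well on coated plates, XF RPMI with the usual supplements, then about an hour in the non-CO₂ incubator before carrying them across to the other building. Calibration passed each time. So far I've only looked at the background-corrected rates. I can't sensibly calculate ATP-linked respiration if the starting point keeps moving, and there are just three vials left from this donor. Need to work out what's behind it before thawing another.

I would first suspect cells coming off the coating, loosened by the walk and then moved out of the measuring area with each mix. That fits OCR and ECAR falling together, in both groups and unevenly between wells. Next comes temperature, since a plate that cools in transit drifts as it rewarms. Third is continuing death after thawing, which 86% viability by dye exclusion doesn't rule out.

Before thawing anything, open the raw oxygen and pH levels for all three plates, including the background wells. Drifting blanks or an edge pattern point to temperature, and a single odd blank can distort every corrected rate. Steady blanks with scattered declining wells favour detachment. If you still have plates or images, look for bare centres and cells piled at the rim. Also ask what was different about the good plate's coating or journey.

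Then rehearse with spare NK cells, comparing a plate carried as usual with one seeded beside the instrument. Use fresh Cell-Tak at 22.4 µg/mL, wash the cells free of serum, and seed in 50 µL of protein-free XF RPMI for a 96-well plate. Spin at 200 g for one minute without the brake, leave for 25 to 30 minutes at 37°C, then gently top up with warm medium and allow another 20 minutes. Photograph the wells before and after transport and after the run. If cells stay put and blanks are steady but OCR still falls, check annexin V and try 48 hours of recovery with your usual IL-2 support, identical in both groups.

For the real vial, carry the cells over in a tube and plate them there. Allow six to eight baseline readings, and include wells given medium instead of oligomycin, so you can measure any remaining drift. Your existing plates can give a rough ATP-linked rate from the last baseline reading, but the slide will inflate it, so treat those values as provisional.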